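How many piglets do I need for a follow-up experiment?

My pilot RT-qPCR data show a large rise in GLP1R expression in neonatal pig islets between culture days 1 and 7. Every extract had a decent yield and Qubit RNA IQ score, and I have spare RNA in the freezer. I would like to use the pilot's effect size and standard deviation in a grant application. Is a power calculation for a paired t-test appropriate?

Best answer: It is, if each preparation supplied both days, but first check that the rise is real. Treat day 1 RNA from these islets as degraded until proven otherwise. Expect an RNA integrity number (RIN) around 3, with wide scatter, and no better on day 0. IQ can look fine despite this. That warning rests on little data, but your spare RNA lets you check.

Get Bioanalyzer or TapeStation traces for both days. You want comparable RIN values, ideally 7 or above. Then plot raw reference Ct against RIN at equal input. A lag of d cycles means (1 + E)^d times less amplifiable template, where E is fractional primer efficiency. At E = 1, three cycles means eightfold less. Your target and reference may suffer differently, so normalization could leave a false rise and lead you to request too few animals.

If day 1 fails, collect a new baseline around day 3 and verify its integrity. Then enter the smallest worthwhile effect and the standard deviation of paired ΔCt differences from passing samples into your power calculation.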